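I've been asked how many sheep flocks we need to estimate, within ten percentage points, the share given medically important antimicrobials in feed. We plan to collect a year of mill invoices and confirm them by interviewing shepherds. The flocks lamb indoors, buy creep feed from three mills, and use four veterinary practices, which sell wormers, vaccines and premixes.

My calculation assumes that each flock is classified correctly, and that rests on two sources that could overlook the same event. When checks share a weakness, they match even where both are wrong. I'm reminded of fluorescent reporters that retain a scrap of the protein they track: the validating antibody binds the reporter itself, so overlap proves nothing.

What would fool both of mine? A premix bought from the vet generates no mill invoice, and the shepherd may never mention it. More flocks would only tighten my interval around an underestimate.

In dairy herds these two sources can agree while missing roughly half the users. That evidence is thin, and for sheep I have only a suspicion, so I won't double anything. I'll run a pilot with prescriptions and sales from all four practices, matching each prescription to a mill delivery, a veterinary sale or no purchase. Then I'll size the survey from the reconciled proportion, treating any count without those records as a minimum.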